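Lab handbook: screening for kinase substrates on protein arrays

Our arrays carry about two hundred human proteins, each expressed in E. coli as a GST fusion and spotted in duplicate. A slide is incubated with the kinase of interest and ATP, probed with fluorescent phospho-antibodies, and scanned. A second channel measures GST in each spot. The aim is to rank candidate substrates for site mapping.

1. Run a no-kinase slide printed from the same preparations. E. coli can phosphorylate serine, threonine and tyrosine, so bright spots may predate your reaction. How often is unknown.
2. Keep that slide even after phosphatase treatment, because phosphate can survive.
3. For each spot, divide unsaturated phospho-signal by GST signal, then subtract the no-kinase ratio to isolate new phosphate. Accept only reproducible increases requiring ATP and active kinase.
4. Map hits beside untreated protein from the same batch, crediting only new or increased sites, because spectra also show bacterial phosphate.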